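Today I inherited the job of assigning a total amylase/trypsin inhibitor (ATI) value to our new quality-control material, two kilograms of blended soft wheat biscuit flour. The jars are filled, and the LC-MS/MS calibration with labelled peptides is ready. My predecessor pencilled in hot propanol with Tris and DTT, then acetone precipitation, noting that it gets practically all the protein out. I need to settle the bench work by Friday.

That yield mostly tells me about gluten. For the scarce, salt-soluble ATIs, I expect a higher sum from gentle bicarbonate. Propanol with precipitation would probably shortchange 0.19, 0.53 and WASI, add nothing for CM types, and leave losses my peptide standards cannot correct.

I'll give 50 mg flour two half-hour extractions at room temperature, each in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8), then vacuum-dry the pooled liquid for reduction, alkylation and digestion. The advantage isn't seen everywhere, so I'll compare replicates of both preparations for every ATI before assigning a value.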